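On an agar plate lying flat under steady light, an Arabidopsis seedling slightly short of the hormone auxin grows a nearly normal root. Stand the plate upright, give three dark days and four light ones, and the root wanders while its tip degenerates. Nobody knows why. More generally, looking healthy in one setting doesn't establish that an organism has everything it needs for another.

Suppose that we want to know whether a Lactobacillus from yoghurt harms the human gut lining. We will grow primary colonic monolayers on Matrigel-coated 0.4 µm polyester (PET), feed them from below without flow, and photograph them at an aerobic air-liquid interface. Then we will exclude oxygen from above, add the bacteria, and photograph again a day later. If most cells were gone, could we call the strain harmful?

The first photograph corresponds to the flat plate: it records health where a deficiency doesn't show. Anoxia with bacteria corresponds to the revealing schedule, and the deficiency lies in the support. On this membrane even probiotic bacteria can leave most cells dead or detached, so an innocent strain could be condemned.

The botanist wants to expose the weakness, whereas we must remove it, and the fix is particular to these cultures. Use 8 µm PET topped with a thin collagen I film, because larger pores alone won't give a confluent sheet. Prepare the PET with plasma, aminosilane and glutaraldehyde so that the film holds. Gel neutralised 1 mg/mL collagen on it, dry it at 40 °C for at least five hours, rinse, and apply 1% Matrigel. Then judge the strain against bacteria-free anaerobic cultures on the same support, imaging the entire membrane.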